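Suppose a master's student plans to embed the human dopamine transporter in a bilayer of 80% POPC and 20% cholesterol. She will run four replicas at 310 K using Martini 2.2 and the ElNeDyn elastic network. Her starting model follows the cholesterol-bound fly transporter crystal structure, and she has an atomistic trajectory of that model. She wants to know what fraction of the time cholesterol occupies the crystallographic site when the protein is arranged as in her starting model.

**1. Why will counting bound frames in these replicas fall short?**

In monoamine transporters run this way, a core-facing tyrosine, here Y274, swings into the membrane, and binding at that site changes considerably. Her count would not describe the intended arrangement, even with a stable backbone.

**2. How should she set up the runs?**

She should restrain Y274 inward during both equilibration and production. The first option to try is V = ½k(x − x₀)², acting between its outermost bead and a core backbone bead it faces. She takes x₀ from her model mapped to beads and starts with k ≈ RT/σ², where σ is the atomistic standard deviation of that distance. For σ = 0.05 nm, this is about 1000 kJ/mol/nm². She then plots the distance to confirm that the ring stays inward.

**3. What should she expect and report?**

The restrained site is occupied roughly half the time or more at this cholesterol level. That is no target for tuning k, and the outward orientation might be a real state. She should therefore also run unrestrained replicas and present both occupancies.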